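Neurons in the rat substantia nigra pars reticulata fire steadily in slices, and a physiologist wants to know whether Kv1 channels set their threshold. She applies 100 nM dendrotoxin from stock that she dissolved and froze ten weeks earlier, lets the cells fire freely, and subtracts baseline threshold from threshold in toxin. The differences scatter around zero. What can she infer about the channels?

The measured fall roughly equals the fraction blocked times the full effect, minus any rise from sodium channel inactivation. Zero can therefore mean unimportant channels, failed block, or cancellation.

Frozen toxin may weaken, so she must exclude failed block by confirming that her batch, identically perfused, lowers threshold in large deep cerebellar nuclear neurons, or by repeating with fresh stock. This applies beyond about four weeks, a cutoff with little evidence behind it.

Depolarization can cancel a fall of merely 1.5 to 4 mV, so she must also match interspike voltage using steady current.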